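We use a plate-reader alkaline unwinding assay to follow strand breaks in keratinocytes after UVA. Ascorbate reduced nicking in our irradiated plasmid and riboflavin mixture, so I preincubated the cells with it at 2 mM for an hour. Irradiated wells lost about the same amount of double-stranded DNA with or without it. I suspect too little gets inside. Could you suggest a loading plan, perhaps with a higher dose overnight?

Unwinding signals arise when alkali separates DNA from every break, whether light or an additive caused it. Ascorbate could therefore be preventing some breaks and adding others. Protecting plasmid does not exclude this: carboxy-PTIO does so, yet alone can give roughly 60% comet damage in lymphocytes. Evidence on both compounds is thin and mixed, with protection in some systems, so test your keratinocytes before loading more.

1. Most importantly, keep ascorbate-treated wells dark, with otherwise identical handling, beside vehicle, buffer and positive controls.
2. If breaks rise beyond replicate scatter, cut the dose or time and recheck plasmid protection, or change compounds.
3. Run zero and several nonsaturating UVA doses in three independent experiments.
4. Plot raw damage. High and flat means reagent damage. Pursue uptake only if ascorbate tracks vehicle from zero.
5. With low, comparable dark values, protection is one minus the ratio of the UVA-induced increase with ascorbate to that with vehicle.
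6. Confirm with an unrelated scavenger.

Without clean dark wells, the role of ascorbate's targets in these cells remains undetermined.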